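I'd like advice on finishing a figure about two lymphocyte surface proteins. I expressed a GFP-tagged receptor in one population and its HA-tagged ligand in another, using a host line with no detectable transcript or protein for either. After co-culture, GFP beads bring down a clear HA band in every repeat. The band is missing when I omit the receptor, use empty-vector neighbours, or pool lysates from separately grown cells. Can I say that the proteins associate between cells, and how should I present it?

Yes, you can. The risk with one protein per population is a false negative, because some receptors may capture a neighbour's ligand only when their own cell also expresses it. With a blank lane, you would have needed to add a differently tagged ligand to the receptor cells and probe again for HA. Your receptor cells have no ligand of their own and already recover it from their neighbours, so that requirement does not apply, and you can finish with the experiment you have.

Show the inputs and precipitates, probed for both GFP and HA, with all three controls beside the co-culture. Give the pooled-lysate lane a prominent place, since it argues against the complex forming in the tube. Using unsaturated exposures, divide precipitated HA by recovered receptor and plot each independent repeat. Show the no-receptor lane as a background check without calculating a ratio.

Write that the proteins associate across neighbouring cells in this expression system. Leave open whether they touch directly and whether lymphocytes depend on the complex.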